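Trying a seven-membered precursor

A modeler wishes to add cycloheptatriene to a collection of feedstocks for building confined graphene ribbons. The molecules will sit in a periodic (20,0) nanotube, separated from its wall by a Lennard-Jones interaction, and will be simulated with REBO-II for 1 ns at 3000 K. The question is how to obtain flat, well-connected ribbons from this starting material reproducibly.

For five-membered, six-membered and fused rings, unmodified REBO-II leaves fusion unfinished because hydrogen stays on the carbon. Raising the attractive C–H exponent β to 1.54 Å⁻¹ solves this in a periodic, 3 nm (18,0) tube holding about 33 guest carbons per nanometer. Success is confined to narrow, precursor-dependent bands within approximately 1.50–1.56, and just beyond them carbon can clump or form cages. A seven-membered ring in a wider tube falls outside those conditions, so locate its band before production.

First, build three starting packings and run each at β = 1.4344, 1.54 and 1.60. Reusing the packings keeps differences in the starting arrangement from confusing the comparison. Alter no other parameter, leave all hydrogen in the system, and stay at 3000 K, since practical experience is that hotter runs destabilize the tube.

Second, count each product's hexagons and measure its flatness as d = (1/N) Σ |n · (rᵢ − c)|. Here rᵢ are the positions of the N guest atoms, c is their centroid, and n is the unit normal of their best-fit plane. A ribbon has many hexagons and a small d, whereas a cage can have many hexagons and a large d. These scores reveal an overshoot without showing why it happens.

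Third, read the outcome as a guide to building structures. At 1.54, an isolated C–H bond is worth about 3.8 eV rather than 4.5, and a potential tuned toward a chosen product cannot establish real rates, mechanisms or product preferences.

Finally, choose the value. If none of the three reliably yields ribbons, scan in increments of 0.01 between one that leaves hydrogen-rich fragments and one that gives clumped or curled carbon. If all three stall, repeat without hydrogen, and explore higher β only if that run fuses. Adopt the lowest value that repeatedly produces flat ribbons.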